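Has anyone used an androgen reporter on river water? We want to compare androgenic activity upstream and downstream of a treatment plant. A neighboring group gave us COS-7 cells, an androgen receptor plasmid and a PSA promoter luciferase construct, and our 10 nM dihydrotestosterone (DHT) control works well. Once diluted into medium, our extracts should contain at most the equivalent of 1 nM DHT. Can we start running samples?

The usual move is to accept that bright control as proof of sensitivity, since DHT binds so tightly. That risks false negatives. The PSA response can fall so steeply below 10 nM that almost nothing remains at 1 nM.

Get a reporter with two hormone response elements and a TATA box, which is likelier to detect your range. Run DHT standards from 0.1 to 100 nM on both constructs, plus extract spiked to 1 nM, and choose one that clearly exceeds vehicle at your expected levels. Experience differs among labs, so trust those standards over my prediction.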